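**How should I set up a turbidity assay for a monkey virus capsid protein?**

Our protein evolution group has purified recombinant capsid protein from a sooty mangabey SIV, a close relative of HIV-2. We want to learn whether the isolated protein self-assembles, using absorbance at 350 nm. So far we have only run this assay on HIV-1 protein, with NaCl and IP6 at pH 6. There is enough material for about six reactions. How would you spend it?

**Best answer:** Test 1 M potassium glutamate alongside 1 M NaCl, both at pH 7.0. The related HIV-2 protein assembles in minutes with glutamate, yet stays unassembled in as much as 3 M NaCl with IP6. A flat trace in your usual buffer could therefore reflect nothing more than the anion.

Set up duplicates for each salt with 50 mM potassium HEPES and 1 mM IP6. Introduce the protein last, at a final 200 µM, and begin reading immediately at 37 °C against matching blanks. Continue for an hour, extending to several if little happens. Examine each condition by negative staining to tell lattices from aggregates.

Save the last two reactions for raising the protein toward 500 µM in the better salt. I would try that before acidifying, since low pH shifts HIV-2 from cones and tubes toward small spheres.

This is an extrapolation to your SIV, and even for HIV-2 the results are inconsistent between labs. Let your paired reactions decide which buffer you adopt.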